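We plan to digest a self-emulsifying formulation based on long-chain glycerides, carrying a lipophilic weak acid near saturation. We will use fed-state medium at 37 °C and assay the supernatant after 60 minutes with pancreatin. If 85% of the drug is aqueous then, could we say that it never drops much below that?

**Best answer**

You would be inferring a minimum from one late look, and recovery can hide an earlier low. An aortic clip in a pregnant rat nearly stops flow initially, yet seems milder days later, probably through compensation. If your drug separates and redissolves, 85% would similarly flatter the formulation.

For long-chain lipid in fed medium, that is only a suspicion. Medium-chain formulations, however, can peak during dispersion and hit bottom in the first minutes of digestion, when drug enters dense oil and precipitate before partly coming back. Sample just before enzyme and at 5 minutes, adding 10, 15, 30 and 60 because your timing may differ. Inhibit lipase immediately, and make the claim only if the whole curve supports it.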